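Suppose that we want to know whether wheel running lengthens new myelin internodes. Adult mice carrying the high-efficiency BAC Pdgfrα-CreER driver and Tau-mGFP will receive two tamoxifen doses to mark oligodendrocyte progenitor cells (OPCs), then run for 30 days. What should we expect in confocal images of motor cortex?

The design trusts one component of a two-part label to decide which cells appear. Yet a reporter reveals recombination only where it is itself switched on and expressed, so a driver can look selective with one partner and indiscriminate with another.

This driver, the Kang line, is OPC-specific with Rosa26-YFP. With Tau-mGFP, on one laboratory's evidence, it gives GFP throughout the CNS at 7 and 30 days, even after one dose. Recombination in tau-rich neurons is a plausible, untested explanation. Expect fields in which no new oligodendrocyte can be singled out for measurement.

Trace instead with the less efficient Rivers Pdgfrα-CreERT2 line, after a pilot showing resolvable cells. It labels some OPCs as well as their progeny, so stain for PDGFRα and measure the negative cells that bear internodes. Confirm any effect on oligodendrocyte production in Kang mice lacking Tau-mGFP: supply 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, then count EdU-positive, CC1-positive cells.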